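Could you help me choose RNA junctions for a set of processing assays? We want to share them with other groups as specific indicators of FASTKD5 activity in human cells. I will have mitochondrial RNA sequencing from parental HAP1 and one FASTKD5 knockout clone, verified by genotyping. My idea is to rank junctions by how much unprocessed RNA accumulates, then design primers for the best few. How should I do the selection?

Your assays are meant for other people's cells, but the ranking rests on one HAP1 stock whose FASTK proteins you haven't measured. HAP1 lacks FASTKD2 in some laboratories and expresses it in others. Your clone could therefore be missing two members, and whether that alters the processing phenotype is unsettled.

Before ranking, assay all six members in the parent by RT-PCR and immunoblot, with 143B as the FASTKD2 reference. Blot total lysate and isolated mitochondria, using mtHSP70 for loading.

Then blot the family and processing machinery in the knockout. Watch FASTKD3, which can be lower in cells without FASTKD5. Add an independent clone or a rescue before attributing any change to your edit.

For each junction, divide unprocessed signal by mature RNA and compare that ratio with the parent's. Keep junctions whose increase repeats in the second clone or reverses on rescue.

If the family is complete and the other proteins are steady, design primers from that ranking. Otherwise, confirm the shortlist in a line expressing all six, or offer it as validated only in your background.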